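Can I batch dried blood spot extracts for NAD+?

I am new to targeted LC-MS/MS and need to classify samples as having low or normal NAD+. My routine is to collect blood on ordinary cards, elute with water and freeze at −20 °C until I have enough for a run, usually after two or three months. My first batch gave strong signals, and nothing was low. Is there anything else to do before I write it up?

Yes. You can batch, but "nothing was low" is not yet a safe finding. People treat stored NAD+ readings as minimum values because the compound is lost on cards. Once eluted into water, however, it can go up, by about 1.5 to nearly 3 times even in your freezer. The likely cause is enzymes that outlast drying. Red eluates are a warning, as they show that protein came off the paper.

For future batches, elute with labelled internal standard in the water and bring the extract to 67% acetonitrile (two volumes to one) before freezing. Guanidinium-coated cards also prevent the gain, whereas detergent-coated ones do not. Either way, chill the cards and extract early.

Nothing added now will fix your first batch, and the gain is too inconsistent for arithmetic. Resample, or go back to leftover spots if you have validated their storage.

This rests on little data, and −80 °C is not a proven solution. Test card and extract holding times separately with several donors, including low ones, aiming for stored/initial ratios of 0.85–1.15. Then check your classifications against paired, freshly extracted blood.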